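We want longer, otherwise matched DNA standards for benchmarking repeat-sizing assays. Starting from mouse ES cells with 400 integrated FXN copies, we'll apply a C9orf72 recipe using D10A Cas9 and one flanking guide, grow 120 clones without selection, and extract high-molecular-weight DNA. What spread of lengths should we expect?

You are forecasting one sequence's response from another's. That is unreliable when cellular repair produces the change, because the outcome can depend on both the motif and the type of break. Your nick expands the C9orf72 hexanucleotide, but at FXN, as at the TCF4 triplet, it may give no detectable gains. Why is unknown. You could end up with 120 preparations of essentially the same standard.

To get longer ones, cut once with wild-type Cas9 about 15 bp from the repeat. Electroporate about 120 pmol of protein complexed with 230 pmol of guide into two million cells, and screen 200–300 colonies. Expect a large parental-length majority, plus about 3% carrying 100–240 extra copies. Reports from other groups are mixed, so check an initial plate against untreated subclones, and use long reads to establish each standard's length and mosaicism.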